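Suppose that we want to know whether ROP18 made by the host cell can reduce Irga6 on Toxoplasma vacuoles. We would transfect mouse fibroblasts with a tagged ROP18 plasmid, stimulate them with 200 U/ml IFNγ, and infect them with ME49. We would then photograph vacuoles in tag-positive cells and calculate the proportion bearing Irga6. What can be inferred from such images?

Begin with what the camera records. A vacuole's rim has brightness R, made up of local background B and an Irga6 signal S, so S = R − B. Calling it positive means only that S exceeds a threshold T.

If a vacuole would normally carry 4T and the kinase halves that to 2T, its score is unchanged. A proportion registers only threshold crossings, so we need S itself.

S also depends on induction. Define the effect at dose d as:

E(d) = 1 − (mean S with active kinase at d) / (mean S with control at d).

Nothing requires E to be equal at all doses. When CTG parasites deliver type I ROP18 into mouse embryonic fibroblasts, the effect is undetectable at 200 U/ml, emerges below about 3 U/ml and is largest at 0.3 U/ml. Thus E(200) near zero does not imply that E(0.3) is near zero. Such masking has not been established for transfected ROP18, so weak induction is the place to start, without any promise that it will uncover an effect.

The procedure follows from this.

1. Titrate IFNγ to 0.3 U/ml and treat E(0.3) as the main result. Keep 200 U/ml in parallel to check whether dose matters with plasmid delivery.
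2. Transfect active ROP18, ROP18-D394A or empty vector, with a common transfection marker, and infect all three with ME49.
3. Verify that the denominator is measurable. Increase the low dose only if control loading is too faint.
4. In marked cells, measure S for about 40 vacuoles per condition, chosen regardless of Irga6 brightness and imaged identically within each dose.
5. Calculate E against each control, and report the positive proportions beside it.

If E is reproducibly above zero against both controls, conclude that kinase activity reduces loading. If it stays near zero throughout, report no detectable effect of transfected ROP18 on Irga6 at ME49 vacuoles.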